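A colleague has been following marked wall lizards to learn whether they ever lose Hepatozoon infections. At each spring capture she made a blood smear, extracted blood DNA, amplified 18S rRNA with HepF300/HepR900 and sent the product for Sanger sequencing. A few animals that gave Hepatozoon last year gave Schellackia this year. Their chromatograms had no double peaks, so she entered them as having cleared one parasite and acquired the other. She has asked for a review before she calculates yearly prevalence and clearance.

The clearance entries are not supported yet. Although these primers were designed for Hepatozoon, they favor eimeriorinids such as Schellackia and Lankesterella when both groups are present, even if the eimeriorinid is sparse. A lizard that kept its Hepatozoon and gained Schellackia can give exactly the clean trace she saw. I recommend these changes.

1. Rescore every capture with an eimeriorinid read as that genus present and Hepatozoon undetermined. This correction matters most.

2. Retest those blood extracts with hemogregarine-specific primers, such as the HEMO pair, or with melt-curve qPCR. Gamonts on the stored slide also establish hemogregarine infection. A blank slide can miss a light infection, so "not detected" requires a negative independent molecular test.

3. If using qPCR, bring the extracts to one concentration, such as 10 ng/µl, and include plasmid standards from 5 to 500,000 copies. Place the cutoff where replicates start to differ by more than one cycle. Run all captures if possible, since light infections missed by conventional PCR can also resemble clearance.

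4. Look for an extra melt peak, roughly 1–2.5°C above the Hepatozoon peak. Calibrate its position with controls and confirm it by sequencing. Leave mixed samples out of intensity estimates, because both products fluoresce.

5. Cross-tabulate the methods for each parasite, accepting any verified positive. For each year, with P positive and U unresolved among N lizards, report detected prevalence from P/N to (P+U)/N. Never count an unresolved capture as a clearance.

She should also be cautious about calling Schellackia newly acquired, because all these methods can miss it. The evidence for masking rests on few mixed infections, and its strength is unmeasured. Since her conclusion depends on these particular animals, she should amplify and sequence known mixtures under her own conditions.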